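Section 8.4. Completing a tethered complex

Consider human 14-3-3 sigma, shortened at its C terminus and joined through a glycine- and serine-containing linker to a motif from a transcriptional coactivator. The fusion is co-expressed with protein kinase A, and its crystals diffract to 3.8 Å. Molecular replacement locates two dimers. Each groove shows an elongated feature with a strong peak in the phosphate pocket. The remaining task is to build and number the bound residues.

The customary shortcut is to copy a known complex, which can get both register and direction wrong. The kinase can apparently phosphorylate a linker serine lying just before the motif's arginines. Read backwards, that segment resembles a normal site and can fill the same pocket.

The decisive evidence is the connection to the folded domain. List every serine and threonine in the tail, noting arginines two or three positions away on either side. Calculate maps without peptide, and locate the conserved C-terminal tryptophan of each nearby subunit, including symmetry mates. A residue n positions later can reach at most about 3.5 × n Å, measured between alpha carbons. Long distances exclude early candidates, but short distances cannot exclude a looping tether. Therefore, trace the connecting density, count its residues, and note which end of the groove it enters. A continuous path too short for the intended site implicates the linker.

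For each groove, refine feasible candidates identically in both directions and compare omit density and geometry. Report ties as ambiguous. Evidence for reversed binding is limited, so test it with a linker lacking serine and threonine, which is also the safer design.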